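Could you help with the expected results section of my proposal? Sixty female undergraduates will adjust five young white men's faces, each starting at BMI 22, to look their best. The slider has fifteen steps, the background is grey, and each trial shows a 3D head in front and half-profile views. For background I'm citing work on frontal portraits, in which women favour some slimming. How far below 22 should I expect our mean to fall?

Notice that your source and your experiment put the question to observers in different ways. A result can repeat beautifully under one procedure and still depend on it, since repetition tests nothing that stays fixed. In eye-movement research, a model fitted from one random starting point can classify viewing conditions significantly, even averaged over many images, and then lose significance when fitted from another. The significance test never varied the start.

For the portrait results, the unvaried ingredient is the portrait itself. Borrow their mean and you will probably predict too low, and then blame your students or your software for a failed replication.

The size and direction have to come from measurement, because the cause is unknown. Frontal photographs of such faces end up at about BMI 21 or just under, while two-view 3D heads end up some 1.4 units higher. Different raters, or different men behind the photographic transform, shift things by only a tenth or two.

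So predict about 22, with no slimming, and call this provisional, as it rests on few faces. Add matched frontal photographs, randomize the block order, and estimate the gap within raters. Since careless responding would also average 22, check that individual 3D settings cluster there instead of spreading across the slider.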